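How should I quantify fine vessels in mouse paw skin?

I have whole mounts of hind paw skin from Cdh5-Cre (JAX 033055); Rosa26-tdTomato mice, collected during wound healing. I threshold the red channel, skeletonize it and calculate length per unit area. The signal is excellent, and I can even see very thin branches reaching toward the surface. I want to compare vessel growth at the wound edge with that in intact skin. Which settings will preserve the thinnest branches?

Best answer: Find out what those branches are first, because some may be sensory axons. Besides endothelium and blood lineages, this strain recombines in nearly all neurons of the lumbar dorsal root ganglia, which supply the hind paw. Nodose neurons recombine too, whereas sympathetic stellate neurons are spared.

The promoter is probably active briefly in the embryonic sensory lineage. Once the stop cassette is gone, the reporter stays on, even in adult neurons that make no Cdh5. Cytoplasmic tdTomato will probably fill their axons, and your software would add these to vessel length.

Assume this is happening until you have worked through these steps.

1. Section lumbar dorsal root ganglia from several unwounded, untreated adults of your cross. Examine the sympathetic ganglia supplying the limb separately.
2. Stain for NeuN and CD31. Divide the number of red NeuN-positive cells by the total number of NeuN-positive cells. Expect large, round, red cell bodies throughout the sensory ganglia.
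3. Confirm that vessels in those sections are red, and image reporter-negative littermates to exclude autofluorescence.
4. Stain your skin for CD31, and skeletonize only marker-positive tubes. This is the change that matters most for your measurement.
5. If you need a genetic label that spares dorsal root ganglion neurons, consider Tie2-Cre (JAX 008863), although it still labels blood lineages, including wound macrophages. Cdh5-CreERT2 induced in adulthood should also work, but verify it.
6. If you later alter healing with a functional allele, repeat that experiment with a second driver and confirm endothelial activity in both. An effect confined to mice with recombined neurons implicates those neurons, though vessels may contribute.

The evidence is limited to one strain and one Rosa26 allele. Extension to tdTomato is likely, but your own ganglion sections will settle it.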